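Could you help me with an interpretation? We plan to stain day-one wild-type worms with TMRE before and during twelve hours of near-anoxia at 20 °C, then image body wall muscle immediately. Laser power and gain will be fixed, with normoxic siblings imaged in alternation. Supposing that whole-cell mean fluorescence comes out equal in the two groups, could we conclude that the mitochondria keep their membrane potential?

Instrument drift is the usual objection, but fixed settings and alternating groups take care of it.

My concern is that you would be inferring no change from a single number that pools everything stained. When a stress both weakens the intended signal and creates something else that takes the label, loss and gain can cancel. The total then stays level while its sources change.

Here the intended signal comes from polarized mitochondria, and the newcomers are mitochondrial protein aggregates. They form during severe hypoxia at about 26 °C, even in wild-type animals, and TMRE stains them as bright puncta; your cooler exposure may produce fewer, so look for them first and skip exclusion only if they are absent. What it binds there, and whether that depends on potential, is unknown. The expected error is upward, although its size hasn't been measured. For illustration, puncta covering a tenth of the mask at three times the remaining brightness add 20%, enough to hide a fall of about a sixth. Equal means therefore wouldn't establish that potential is preserved.

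Take the puncta out before comparing. In unsaturated, in-focus slices, subtract the background measured in matched unstained worms and draw a mitochondrial mask that keeps the dim regions. Tune a spot detector against blinded annotations, lock its settings, and remove each spot with a margin of about one optical resolution width. Report each worm's remaining median relative to same-day controls, with puncta counts and excluded area alongside. Confirm that FCCP collapses the retained signal, and compare the groups with and without exclusion. If aggregates are concealing depolarization, a gap should open once they are removed.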